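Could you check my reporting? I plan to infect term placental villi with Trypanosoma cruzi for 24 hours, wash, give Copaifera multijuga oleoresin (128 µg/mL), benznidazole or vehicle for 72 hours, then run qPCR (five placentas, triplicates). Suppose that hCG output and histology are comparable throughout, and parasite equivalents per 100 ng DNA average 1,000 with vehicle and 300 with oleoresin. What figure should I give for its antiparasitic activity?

The main way this number could mislead is if the oleoresin damaged the villi, since its lipophilic terpenes can disturb membranes and the parasite needs living host cells. However, injury sufficient to remove 70% of the parasites should show up as falling hCG or disrupted trophoblast and stroma, and you see neither. Expressing load per 100 ng DNA also allows for differences in tissue amount, and a matched vehicle covers the solvent's effects.

Oleoresin carried into the extract could inhibit the PCR, but it would need to delay amplification by about 1.7 cycles to explain your result. That is unlikely after washing and DNA purification, and a host amplicon would reveal it. DNA from dead parasites can also persist, but this would tend to understate the effect, so it mainly affects your wording.

Report a 70% reduction in tissue parasite DNA load relative to vehicle, calculated as 100 × (1 − 300/1,000), after 72 hours at 128 µg/mL, with no detectable change in hCG or histology. Average the triplicates within each placenta, derive the confidence interval from the five paired log ratios, and show benznidazole alongside. Avoid saying "70% killed", because slower replication would also lower the load.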